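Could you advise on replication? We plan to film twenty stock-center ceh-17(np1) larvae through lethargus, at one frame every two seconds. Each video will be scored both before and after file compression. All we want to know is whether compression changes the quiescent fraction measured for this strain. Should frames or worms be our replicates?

An off-the-shelf mutant always makes me pause, because its other inherited quirks can pass for general biology. One common Neurospora strain barely mutates duplicated DNA, probably owing to a defective gene, and gives a poor picture of its species. Your stock carries fln-2(ot611), and this or another variant disguises a sleep deficit. Anyone judging ceh-17's role would need to genotype, outcross and check whether longer activity brings longer sleep.

You, however, are comparing each video with itself and making no claim about the gene. The masking cannot create a difference between two copies of one recording.

Use the stock as it is, with worms as replicates. Calculate twenty paired differences, and report their mean, confidence interval and spread.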